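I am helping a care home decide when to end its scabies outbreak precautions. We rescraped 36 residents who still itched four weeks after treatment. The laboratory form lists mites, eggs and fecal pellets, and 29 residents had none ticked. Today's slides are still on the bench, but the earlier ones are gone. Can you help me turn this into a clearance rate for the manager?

Scabies slides often carry cut mite parts or hatched shells with no intact mite or egg. Your form has nowhere to put these, so some of the 29 may have had visible evidence.

Phone the laboratory now, save today's slides, and ask whether such pieces were consistently ticked as mites or eggs. If so, this gap is closed. If not, request another reading at 100× against reference images, with two extra entries. One covers mite fragments, meaning separated mouthparts, body portions or legs. The other covers eggshell fragments, meaning split shells, halves, slivers or ragged scraps. Slivers and scraps warrant a photograph and a second reader.

For those slides, report positives over slides examined with fragments, without fragments, and without the doubtful scraps and slivers. For discarded slides, treat the recorded positives as a minimum and explain that fragments had no separate entry. No dependable correction factor exists.

Please don't present 29/36 as clearance. Scrapings can miss mites altogether, while remains found after treatment do not prove that any are alive. Have a clinician reassess these residents before precautions end.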